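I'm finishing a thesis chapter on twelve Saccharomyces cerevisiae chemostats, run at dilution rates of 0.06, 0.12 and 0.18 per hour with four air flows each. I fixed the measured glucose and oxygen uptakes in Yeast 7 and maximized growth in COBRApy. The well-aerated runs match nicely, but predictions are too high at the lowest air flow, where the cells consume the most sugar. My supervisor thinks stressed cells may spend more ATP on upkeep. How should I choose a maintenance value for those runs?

Leave maintenance at its present value for now. Overprediction confined to high glucose-to-oxygen ratios points first to an internal loop, and Yeast 7 has one through r_1117, an unsupported mitochondrial aspartate transport reaction. The loop probably gives the model energy without respiration, which would explain why your aerated runs look fine. Extra maintenance could cancel that gain numerically, and you would then be reporting a network error as a cost of stress.

Start by keeping both uptakes fixed for each run, with the measured rates entered as positive numbers, and add the block to all twelve:

```python
model.reactions.get_by_id("r_1714").bounds = (-q_glc, -q_glc)
model.reactions.get_by_id("r_1992").bounds = (-q_o2, -q_o2)
model.reactions.get_by_id("r_1117").bounds = (0, 0)
mu = model.slim_optimize()
```

Do not touch the aspartate-glutamate exchanger, which represents a real function of Agc1.

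Then subtract the dilution rate from each prediction and plot the difference against `q_glc / q_o2`, overlaying your existing results. The low-air errors should shrink while the good matches stay nearly where they are.

Should a gap remain, load the worst run and find the smallest total flux that still achieves optimal growth:

```python
from cobra.flux_analysis import pfba
fluxes = pfba(model, fraction_of_optimum=1.0).fluxes
print(fluxes.abs().nlargest(40))
```

Follow any internal fluxes far larger than glucose uptake, and any surprisingly large exchanges, to see whether they reveal a cycle. Minimization strips out cycles that do nothing, so one that remains is probably feeding growth. Look up the documented function of the protein behind each step. Block one unsupported reaction at a time and rerun all twelve conditions after every change.

Once that is done, you can fit maintenance to any remaining error. In the chapter, show the residuals and the slope of predicted against measured growth, because correlation hides scale errors. List each blocked reaction with your reason for blocking it.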